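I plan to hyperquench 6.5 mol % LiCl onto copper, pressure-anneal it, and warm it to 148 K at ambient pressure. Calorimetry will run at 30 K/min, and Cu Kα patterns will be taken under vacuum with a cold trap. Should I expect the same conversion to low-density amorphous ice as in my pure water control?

Frost is the first thing people ask about, but your vacuum and trap should handle it.

The weak point is judging a mixture by its likeness to the pure solvent. A compressed glass can spring back once its molecules can move, and if that happens where the solvent transforms, the two look alike. This probably explains why hyperquenched LiCl from about 5.8 mol % can resemble water. Expect an exotherm near 140 K and a halo moving from roughly 31° to 26°, which could tempt you to call relaxation a transition.

Other labs get mixed results, so test your own glass. Heat just past the exotherm without crystallizing, anneal at 128 K for 30 minutes, cool and rescan. Magnify both traces. A glass transition near 120 K in the first, distinct from the rescan's, supports polyamorphism. One large step near 140 K in both, matching a concentrated reference, indicates relaxation, though that step in the rescan alone does not. Take diffraction patterns every 2 K too. If a shared step comes with a smoothly drifting halo, report continuous relaxation.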